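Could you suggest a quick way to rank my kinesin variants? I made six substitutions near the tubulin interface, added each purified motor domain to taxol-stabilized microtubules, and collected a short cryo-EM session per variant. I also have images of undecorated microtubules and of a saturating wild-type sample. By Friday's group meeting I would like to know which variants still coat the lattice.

Most people would rank them by the 80 Å layer line, but that signal depends on order as well as occupancy, so a variant that binds well and wobbles can look sparse. Instead, align and sum segments without picking for decoration. Average along the axis, scale to the tubulin wall, and integrate the outer density broadly enough to catch smeared heads. Place each variant on a scale from bare (zero) to saturated (one). Substantial density with a faint line means disordered binding. Confirm doubtful variants by co-sedimentation, since very mobile heads can escape averages too.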